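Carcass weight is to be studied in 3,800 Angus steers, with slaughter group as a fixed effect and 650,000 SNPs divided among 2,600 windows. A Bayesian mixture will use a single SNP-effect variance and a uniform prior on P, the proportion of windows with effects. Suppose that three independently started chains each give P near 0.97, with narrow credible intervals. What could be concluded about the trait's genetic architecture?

The model must decide which blocks of coefficients are needed, with vastly more coefficients than data points. A sufficiently flexible block may earn its place just by absorbing random error. Repeating the calculation won't expose this, because each repeat meets the same error with the same flexibility.

Each block here is a window averaging 250 SNPs, and all three chains see the same steers. The estimate could therefore be far too high. It wouldn't establish that carcass weight has causal loci almost everywhere, since a trait with effects in only a tenth of its windows can give much the same answer.

At this density, a common-variance mixture can drive P towards one, probably through such noise fitting. Separate variances for each window are no cure, as P then stays roughly where it began. A more defensible estimate comes from thinning to about 50,000 evenly spaced SNPs and keeping the single variance. Set the inclusion probability within an included window of m SNPs to min(1, 10/m), and start chains at 0.04 and 0.4. Because support is limited to simulated traits, check that a known P can be recovered on these genotypes. If it can, and the chains agree well below one, interpret that estimate and fix P there when fitting all 650,000 SNPs.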